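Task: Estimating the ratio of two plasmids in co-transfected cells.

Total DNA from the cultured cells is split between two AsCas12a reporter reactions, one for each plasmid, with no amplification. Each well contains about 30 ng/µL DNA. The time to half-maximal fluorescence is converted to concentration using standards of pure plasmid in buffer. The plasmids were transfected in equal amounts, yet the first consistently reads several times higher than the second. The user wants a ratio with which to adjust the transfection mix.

Leave the mix alone until you have checked both guides in host DNA. Cas12a is held up at genomic sites that have a PAM and a matching seed. This delay can differ severalfold between guides even when they have equally many such sites, so it does not cancel in a ratio. Against buffer standards, the more delayed guide makes its plasmid look scarce.

1. Inspect the seeds. Take the eight spacer bases adjoining the PAM, as they read in the guide RNA, and calculate the fractions of purine, GC and uracil. Whole-spacer GC content hides what matters. Suspect the second guide if its seed is rich in pyrimidines, above all uracil.
2. Measure the delay. Run each guide on a known amount of its plasmid in triplicate, with and without 30 ng/µL DNA from untransfected cells. Subtract the corresponding no-target controls, find the times to half plateau, and calculate r = (half-time with host DNA) / (half-time without). Unequal r values show that the two assays are affected differently.
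3. Replace a badly delayed guide. Look for seeds with roughly five or more purines, then prefer low GC that comes mainly from adenine. These tend to be slowed least. Consider genomic match counts afterward, especially matches in abundant repeats.
4. Test the replacements as in step 2. Keep the one with the shortest half-time in host DNA, since a small r alone does not make a guide fast.
5. Rebuild both standard curves in untransfected-cell DNA, holding total DNA equal in standards and samples.
6. Confirm that a known 1:1 plasmid mixture in host DNA reads correctly. Then remeasure the samples and calculate the ratio.

The seed preferences come from limited work with nanomolar target in synthetic DNA, and some purine-rich seeds still slow markedly. Use them to shortlist, and verify performance at your own plasmid concentrations.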